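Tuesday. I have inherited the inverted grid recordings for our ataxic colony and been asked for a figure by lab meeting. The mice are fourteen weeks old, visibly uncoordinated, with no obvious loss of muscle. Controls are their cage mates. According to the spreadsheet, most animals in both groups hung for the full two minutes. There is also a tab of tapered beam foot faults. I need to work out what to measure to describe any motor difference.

Latency is at the ceiling, so it can't tell me these mice are fine. My first thought was to count dropped hind feet as faults. But which mouse can afford that? Probably a competent climber. Ataxic ones keep their feet hooked in and wait, so I'd be marking down the controls.

I'll have the files renamed to blind me. Hindpaws off with forepaws holding gets its own count, tentatively a good sign and never part of the faults. Missed grabs and slips straight into a fall go elsewhere. I'll log forelimb releases without judging them.

The waiting needs measuring too, as episodes and total seconds, with higher being worse. A 3 s floor would miss many of these little pauses. I'll try 1 s on coded pilot clips, then freeze the rule. I'll still show latency and how many finished, and divide by hang time if it proves uneven.

This reading isn't well established, so I need Spearman correlations against beam faults, one genotype at a time. If releases track faults or early falls, I'll rethink. Either way, I can't claim intent or rule out fatigue or low exploration.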